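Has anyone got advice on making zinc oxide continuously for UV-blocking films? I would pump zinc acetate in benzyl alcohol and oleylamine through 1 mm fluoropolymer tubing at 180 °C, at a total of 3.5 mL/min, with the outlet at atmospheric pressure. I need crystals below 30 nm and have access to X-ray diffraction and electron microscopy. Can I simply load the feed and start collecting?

Find out first whether the tube stays open. Cerium acetate in those solvents clogs such tubing while forming ceria, and pumping water with it prevents the clog, even though the water boils. Whether zinc oxide follows suit is unsettled, but if it does, a lone feed will block your reactor.

Start by confirming on a small scale that your chemistry tolerates water. If it does, make two runs with equal precursor volumes and fresh tubing for each. In one, pump precursor alone at 3.5 mL/min. In the other, bring precursor at 2 mL/min and water at 1.5 mL/min together at an unheated T-fitting. Work in a hood, with the outlet secured in a vented receiver behind a shield.

Watch the outflow and tube walls, then compare yield, diffraction pattern and particle size. If the plain feed flows freely and meets your specification, leave the water out. If both runs block, try dilution or a wider bore. If only the water run flows and gives suitable crystals, keep the water and let it boil.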